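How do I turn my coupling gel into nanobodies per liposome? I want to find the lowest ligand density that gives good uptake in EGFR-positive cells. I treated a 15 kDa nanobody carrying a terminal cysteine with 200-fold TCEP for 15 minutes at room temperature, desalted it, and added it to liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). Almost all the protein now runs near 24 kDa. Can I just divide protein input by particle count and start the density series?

Every PEG-lipid attached to a protein adds its own mass, so a band's position tells you roughly how many anchors it carries:

Anchors = (conjugate mass − free nanobody mass) / PEG-lipid mass.

Yours gives (24 − 15) / 3 = 3, although a terminal cysteine can take only one. Your TCEP treatment probably opened the buried disulfide too, and the maleimide-rich surface captured all three thiols. Your division would count proteins that may be misfolded or facing the wrong way, so the uptake series could overstate the density you need. Fix the coupling first.

1. Reduce with 200-fold TCEP for only 5 minutes at room temperature, or 15 minutes on ice, and spin desalt immediately.
2. Make liposomes with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Going down to 1–2% maleimide can leave half or more of the protein uncoupled.
3. Couple at pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Use 12–500 maleimides per nanobody, expecting lower efficiency at the highest protein loadings. Quench with 100-fold cysteine over maleimide.
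4. Before dialysis, run SDS-PAGE beside free nanobody. Compare a few reductions and maleimide fractions at your intended loadings, holding total PEG constant. Keep your present recipe as the harsh reference.
5. Measure conjugated / (conjugated + free) and the share of conjugate near 18 kDa, and choose conditions that keep both high. A heavy band that recedes with gentler reduction points to over-reduction. More free protein suggests too little reduction or maleimide, and a band near 30 kDa suggests dimer.
6. Test binding on EGFR-positive and EGFR-negative cells, including competition with free nanobody.

Then multiply the nanobody molecules added by the coupling efficiency and divide by the number of liposomes in the reaction.

These starting settings may not suit every nanobody, and binding loss from extra anchors is unproven. Use mass spectrometry if you need an exact anchor count.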